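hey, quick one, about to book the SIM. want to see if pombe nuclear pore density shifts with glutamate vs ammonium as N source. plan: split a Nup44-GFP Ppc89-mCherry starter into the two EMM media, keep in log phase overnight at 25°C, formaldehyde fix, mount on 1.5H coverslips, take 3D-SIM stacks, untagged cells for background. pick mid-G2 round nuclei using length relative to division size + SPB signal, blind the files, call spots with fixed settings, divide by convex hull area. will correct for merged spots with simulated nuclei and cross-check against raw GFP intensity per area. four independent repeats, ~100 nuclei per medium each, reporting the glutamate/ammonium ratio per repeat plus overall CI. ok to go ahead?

Counting pores is easiest on big, flat nuclei with well-separated spots, so the main question is how well it holds up on small pombe nuclei. SIM resolves roughly 120 nm laterally and 300 nm axially, which means some neighbouring pores will merge. Undercounting gets worse as density rises and could shrink a real difference. Your simulations address that directly, and raw GFP intensity per area gives a check that does not depend on separating spots. If one medium changes clustering or the amount of Nup44 per pore, the two measures should disagree and alert you.

Nitrogen source also changes size at division, so a fixed length window would select different cell cycle stages in the two media. Using relative length together with the SPB signal handles that sensibly. Nuclear size will shift with cell size, but dividing by surface area accounts for it. A convex hull would misrepresent lobed or dividing nuclei, whereas yours are selected to be round. It will slightly underestimate area because it joins a finite set of points, but with roughly a hundred pores per nucleus, that bias should be modest and mostly cancel in the ratio.

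Switching nitrogen source can briefly disturb mitotic timing, but overnight log growth at 25°C allows roughly three to five doublings, enough to get past that response and dilute most inherited pores. Formaldehyde can dim GFP or shrink nuclei a little, although both samples get the same treatment and I see no strong reason for them to respond differently. Untagged cells cover autofluorescence, and pombe is thin enough that aberration near a 1.5H coverslip should be manageable.

Yes, book the SIM and go ahead as planned. I am fairly confident that the glutamate/ammonium ratio will reflect any substantial change in pore density. The remaining risk is mainly that a very small shift goes unresolved, and the confidence interval across your four repeats should show how much room remains for that.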